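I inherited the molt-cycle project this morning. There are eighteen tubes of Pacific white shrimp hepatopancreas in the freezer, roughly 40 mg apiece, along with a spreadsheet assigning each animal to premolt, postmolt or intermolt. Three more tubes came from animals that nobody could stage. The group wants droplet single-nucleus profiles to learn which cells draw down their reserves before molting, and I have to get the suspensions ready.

My habit would be ten minutes of chopping in Tween-salt-Tris, but what would the Tween be for? This gland gives up its nuclei just by thawing in buffer. Detergent would meet bare nuclei and could wreck them, and RNase or protease inhibitors would not be expected to stop that. I'll drop both the Tween and any wait for lysis.

I need 75 mM NaCl, 5 mM Tris at pH 7.5, 0.5 mM CaCl₂ and 11 mM MgCl₂, plus 0.01% BSA. The tissue goes into 1 mL on ice while still frozen. I'll snip for a minute, then pipette for half a minute with the P1000 and half with the P200. Debris could clog the chip, so I'll strain at 40 µm and again at 20 µm. Then I'll wash with RNase inhibitor added and spin cold at 500 g for five minutes.

Those timings are only working values, so an unstaged tube goes first. If the count is poor, I mustn't automatically chop harder, since I may be destroying nuclei. I'll do more only if staining shows them stuck inside cells or fragments.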